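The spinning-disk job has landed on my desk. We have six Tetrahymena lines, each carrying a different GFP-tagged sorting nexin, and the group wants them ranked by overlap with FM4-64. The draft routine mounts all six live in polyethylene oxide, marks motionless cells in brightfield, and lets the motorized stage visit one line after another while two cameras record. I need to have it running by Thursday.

The sixth line would wait longest under its coverslip, and that worries me. With time, particularly in this polymer, more Tetrahymena contain apparent multivesicular phagosomes loaded with FM4-64. Brightfield selection can pass those cells. If GFP-free bodies held a third of the dye, its overlap score would drop by a third, while green bodies could raise it. My ranking might partly reflect stage order.

I will mount each line just before its turn and add an approval step. With green hidden, I will inspect a red-channel sweep through each cell and accept only those with few or no phagosome-sized bodies containing smaller vesicles. Ordinary food vacuoles and posterior endosome clumps are acceptable. A preliminary slide followed over time will settle the cutoff and how long a mount stays usable.

Only approved cells get simultaneous two-color capture and scoring. Since the size of this bias is unmeasured, I will chart overlap and rejections against minutes mounted. I will also compare rejection rates with untagged cells, and flag any line that alone has bodies immediately as a possible phenotype.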